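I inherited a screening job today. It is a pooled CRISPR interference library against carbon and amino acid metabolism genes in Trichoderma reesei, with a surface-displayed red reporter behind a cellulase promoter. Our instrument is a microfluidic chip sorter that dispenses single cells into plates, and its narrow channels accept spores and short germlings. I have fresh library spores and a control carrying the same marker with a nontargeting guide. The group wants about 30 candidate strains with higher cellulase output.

My biggest decision is when to look. Germlings induced for 13 hours would suit the chip, but metabolism probably does not restrict output until the fungus is secreting heavily. A useful knockdown could look just like the control that early. I need days of induction, and since mycelium would block the channels, I need protoplasts. I would have expected stripping the wall to ruin a surface reporter, but it leaves enough fluorescence to sort on.

I will take the library and control through these steps together.

1. I grow the spores for 24 hours at 28 °C in minimal medium with 2% glucose.
2. I move one-tenth volume into minimal medium with 2% microcrystalline cellulose and shake at 160 rpm for 72 hours.
3. I digest the collected hyphae at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful.
4. I filter away hyphae and cellulose, hold the cells in about 1 M sorbitol, and run the chip at low pressure.
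5. I check for a library tail brighter than the control, then dispense the brightest cells singly into minimal medium with 2% glucose and 1 M sorbitol. Roughly one in three should live, so I will fill 90 wells.
6. I regenerate them for 96 hours at 28 °C with gentle shaking, then put 10 µL on potato dextrose agar to sporulate.

The timing argument is unproven, and 72 hours is only a starting point. I will track when our strain's secretion climbs and harvest later if the populations overlap.

I also cannot say where the remaining fluorescence sits, so I will assay flask endoglucanase around day five against the marker-matched control. I will divide by mycelial protein, since leftover cellulose inflates dry weight. Some randomly picked transformants will show whether sorting helped.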